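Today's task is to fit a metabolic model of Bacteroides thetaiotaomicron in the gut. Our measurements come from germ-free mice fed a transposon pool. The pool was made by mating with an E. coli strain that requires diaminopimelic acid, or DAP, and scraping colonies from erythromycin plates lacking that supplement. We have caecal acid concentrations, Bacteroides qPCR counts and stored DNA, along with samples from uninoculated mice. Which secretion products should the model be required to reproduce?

Before constraining anything, establish who made those acids. The E. coli donor carries the transposon and usually tolerates the antibiotic, so only DAP starvation holds it back. How often that fails is unknown, but survivors able to grow in an empty gut can reach a billion cells per gram. Your Bacteroides primers would never see them, and you could end up adding reactions to explain another organism's products.

So plate the outgrown inoculum in air, with and without DAP. Growth that needs DAP points to the donor, while growth without it suggests an escapee or another contaminant. Then, even if the plates are bare, shotgun-sequence the caecal DNA beside germ-free samples, extraction blanks and a donor spike. Confirm hits by donor markers and culture, since dead cells leave DNA.

If you find only Bacteroides, state your detection limit and fit the model. If you find both species, report a mixed exposure, giving each load as its genome-size-corrected read fraction times total cells per gram from flow cytometry. Take your constraints from a donor-free repeat instead.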